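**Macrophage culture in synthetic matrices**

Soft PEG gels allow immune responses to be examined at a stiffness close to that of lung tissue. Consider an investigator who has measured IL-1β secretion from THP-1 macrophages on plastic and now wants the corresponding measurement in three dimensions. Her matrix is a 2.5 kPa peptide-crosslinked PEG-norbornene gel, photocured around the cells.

Cell state at the moment of curing can determine whether such a culture survives. Transferring ready-made macrophages seems natural, yet they may tolerate encapsulation much less well than their precursors, possibly because of the radicals generated. The default is therefore to encapsulate suspension monocytes, incubate the finished gels in 200 nM PMA for 72 hours, and wash thoroughly before stimulation. Because findings differ among laboratories, the investigator should verify survival on days 1, 3, and 7 and confirm CD11b and CD68 expression before interpreting secretion.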